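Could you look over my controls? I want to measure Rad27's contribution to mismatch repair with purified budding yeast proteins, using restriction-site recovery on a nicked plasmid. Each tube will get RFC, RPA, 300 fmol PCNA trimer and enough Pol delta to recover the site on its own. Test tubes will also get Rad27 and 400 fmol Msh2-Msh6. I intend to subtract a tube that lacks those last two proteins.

Your Msh2-Msh6 slightly outnumbers your PCNA. That nearly abolishes Pol delta's strand-displacement product, so your subtraction would understate Rad27. The effect needs Msh6 to bind PCNA, and I suspect the polymerase simply runs short of clamp. Leave out Rad27 and compare your basic mix, the mix with Msh2-Msh6, and that second reaction with PCNA well above Msh2-Msh6. Check yield and look for a slowed, flapped fragment. If product shows, disappears and comes back, begin by using Msh2-Msh6 without Rad27 as your blank.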